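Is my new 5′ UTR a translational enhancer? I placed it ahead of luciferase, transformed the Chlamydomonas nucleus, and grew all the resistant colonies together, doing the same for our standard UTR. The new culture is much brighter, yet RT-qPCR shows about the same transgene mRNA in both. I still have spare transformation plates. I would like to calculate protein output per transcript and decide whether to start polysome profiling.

You cannot tell yet, because the mRNA value in your denominator may be mostly background. Resistant colonies often fail to express the reporter, with positives ranging from fewer than 5% to roughly 80%. When they are rare, RT-qPCR can read two different constructs as equal while luciferase distinguishes them. That would look just like better translation. The crucial fix is to identify expressers before making RNA.

1. Pick about 160 colonies per UTR at random into 200 µL TAP in 96-well plates, and grow them for three days.
2. Read luciferase, subtract the untransformed parent and divide by chlorophyll fluorescence (440 nm excitation, 680 nm emission). Note the fraction f above background.
3. If few express, keep the five highest per UTR. Expect to need about 5/f colonies, and extend both screens equally if either falls short. If most express in both, enrichment may be unnecessary.
4. Grow the keepers separately and assay them again, since expression can disappear quickly.
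5. Combine equal cell numbers, then measure activity and prepare DNase-treated RNA from the same culture. Repeat with independent transformations.
6. Subtract reference Cq from transgene Cq for ΔCq, then subtract the standard UTR's ΔCq for ΔΔCq. The mRNA fold change is 2^(−ΔΔCq).
7. Scrape together each construct's remaining colonies, grow them overnight and read luciferase. Report this and f beside the fold change, which applies only to top expressers.

Now divide the activity fold change from step 5 by the mRNA fold change. A value near one suggests that RNA abundance explains the brightness. A reproducibly larger value makes polysome profiling worth considering, though your screen misses clones that make RNA without active protein.

The warning about pools rests on slim evidence, and results elsewhere are mixed. Check whether your old and new samples amplify well ahead of parental and no-reverse-transcriptase controls before trusting either ratio.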